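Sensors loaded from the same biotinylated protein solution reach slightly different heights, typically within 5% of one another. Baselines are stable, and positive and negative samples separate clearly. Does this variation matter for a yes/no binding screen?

No, a 5% spread in loading is normal sensor-to-sensor variation. It should change the binding responses by only about the same percentage, so with stable baselines and clearly separated positives and negatives, you can run the screen as it is, without normalizing.

Keep the loading concentration and time fixed, include a positive and a few negatives on each plate, and zero each trace to its own baseline just before the sample step. Read every sample at the same time point, using a cutoff comfortably above the negatives, at least their mean plus three standard deviations. Loading could only tip the call for a sample very close to that cutoff, so retest anything within about 10% of it on a fresh sensor.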